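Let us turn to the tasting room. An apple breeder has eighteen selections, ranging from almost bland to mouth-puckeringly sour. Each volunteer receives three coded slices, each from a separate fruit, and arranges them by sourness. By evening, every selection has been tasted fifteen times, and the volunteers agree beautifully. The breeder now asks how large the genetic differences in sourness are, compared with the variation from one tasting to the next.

That agreement should give you pause. If one apple is always the sourest on its plate, is it three units ahead or ten? Without an occasional reversal, you cannot tell.

Follow that apple through the calculation. First we fit a Thurstonian model, which treats each ordering as hidden means plus normal noise of variance one. Then we estimate genetic variance by REML, weighting each mean by the reciprocal of its quasi-variance, a measure of its uncertainty. The sourest and blandest apples are so uncertain that they count for almost nothing. We end up describing the middle of the collection, and the genetic standard deviation comes out too small.

So plot quasi-variance against mean. If the ends shoot upward, keep those apples and book more tastings, or settle for their order. How many tastings? About thirty each generally serve when the genetic standard deviation is under twice the residual one. Beyond that, you may need over a hundred. Those guides come from simulated crop trials, so test them by simulating your panel, including spreads wider than you estimated.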